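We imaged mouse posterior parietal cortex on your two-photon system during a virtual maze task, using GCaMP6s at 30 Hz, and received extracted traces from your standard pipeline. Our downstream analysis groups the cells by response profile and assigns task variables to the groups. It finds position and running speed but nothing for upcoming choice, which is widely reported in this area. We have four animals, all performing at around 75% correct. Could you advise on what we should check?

The likeliest explanation is the grouping step. Choice signals in parietal cortex are often brief and spread across cells active at different maze positions, so clustering tends to sort those cells by position and miss choice. Check also that left and right trials were kept separate when you built the profiles, since averaging them removes the signal. If you keep only the variable set with the highest adjusted mutual information, see whether choice appears in the best sets of three or four, as that score may drop real variables whose clusters overlap.

The quickest test is to bypass clustering and decode choice at each position bin, using regularized logistic regression within each session, balanced classes, held-out trials and shuffled labels for comparison. If accuracy rises before the turn, the signal is in your traces. Include view angle and lateral movement as controls, because both can mimic choice. Your 25% error trials will help separate choice from cue.

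If decoding stays at chance even during the turn, check that trial labels and imaging frames line up. Position coding would survive choice labels being off by one trial. If choice appears only late, try deconvolved activity, since GCaMP6s decays over a second or more and smears signals along the maze. Exclude strongly biased or disengaged blocks too.

Should it still be absent, check the field's location against your coordinates or a retinotopic map, and send us one session with its behavior log so we can review frame timing, neuropil correction and whether cell selection dropped sparsely active neurons.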